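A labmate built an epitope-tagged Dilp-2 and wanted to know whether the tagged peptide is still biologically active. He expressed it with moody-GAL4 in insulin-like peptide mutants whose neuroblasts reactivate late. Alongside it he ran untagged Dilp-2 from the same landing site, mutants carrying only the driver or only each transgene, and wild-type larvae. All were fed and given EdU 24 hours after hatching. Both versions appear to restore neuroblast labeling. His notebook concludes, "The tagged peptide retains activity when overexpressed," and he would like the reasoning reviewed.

Compare the tagged rescue directly with the mutant controls and the untagged rescue, because that comparison answers his question. The design is suitable, and he can analyze it in the ordinary way.

The identity of the cells expressing moody-GAL4 matters when someone credits a result to a particular kind of glia. In the day-old larval brain, the driver reaches a little under half of neuropil glia along with most subperineurial glia, so such a claim calls for counting labeled nuclei by subtype. His conclusion, however, concerns only the activity of a peptide. The driver is simply a means of supplying it, and both versions come from the same cells. Sorting those cells into subtypes would not change the answer.

He should finish as follows.

1. Hide the genotype labels and apply one threshold for EdU positivity to all images acquired together.
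2. Count the neuroblasts throughout each brain hemisphere, and divide the number with EdU by the total. Where both hemispheres were imaged, average them to give one value for the larva.
3. Confirm that the driver-only and transgene-only mutants lag behind wild type. This establishes that there is a defect to rescue and that leaky expression has not removed it.
4. Estimate the difference between the tagged rescue and each of its mutant controls, with confidence intervals. Account for collection day if there were several.
5. Estimate the difference between the tagged and untagged rescues in the same way, and plot every animal.

If the tagged construct clearly raises the labeled fraction above the mutant controls, the notebook entry stands. He should keep the words "when overexpressed," since an abundant peptide can rescue even if the tag has lowered its potency. No further driver crosses are needed for this conclusion.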